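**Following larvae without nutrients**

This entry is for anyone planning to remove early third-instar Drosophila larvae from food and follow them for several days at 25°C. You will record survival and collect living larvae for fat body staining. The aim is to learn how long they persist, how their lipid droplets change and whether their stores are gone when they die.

1. **Compare media before committing to phosphate-buffered saline (PBS).** Nutrient-free media are not necessarily interchangeable. Adult females of one laboratory genotype, starved at 29°C, die earlier on PBS medium than on mineral agar. That is a reason to check larvae, since early deaths would shorten your sampling window.

2. **Prepare the mineral agar.** Combine 2% agar with the holidic diet's ions, trace metals and acetic acid buffer, working from the published mineral amounts. The buffer provides 10 kcal per litre of finished medium. Exclude sugars, amino acids, lipids, lipid-related metabolites, nucleic acids and vitamins so that the animals still starve.

3. **Make the PBS medium at 2% agar too.** Otherwise, a difference in agar concentration could confuse the comparison.

4. **Split one batch of rinsed, age-matched larvae.** Give each medium a few vials of 15, and hold them together at 25°C and constant humidity. Using one batch keeps feeding history alike.

5. **Count deaths twice daily and transfer survivors every second day.** Frequent counts reveal modest differences, and fresh vials limit drying. Record pupariation and missing larvae separately so that neither is mistaken for death by starvation.

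6. **Set sampling times from these curves.** Include fed larvae, an early collection by day 2 and the latest day with enough survivors. The adult limit of around ten days on mineral agar is no timetable for larvae.

7. **Assay triglyceride and glycogen in dying larvae.** Compare them with the fed animals. On either medium, time to death cannot tell you what remains, because a larva that dies early could have left fuel unused or burned it faster.

8. **Choose one medium for every group.** This keeps medium effects out of your group comparisons. If larvae survive longer on mineral agar, pour it for the full time course. If they do not, proceed with PBS.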